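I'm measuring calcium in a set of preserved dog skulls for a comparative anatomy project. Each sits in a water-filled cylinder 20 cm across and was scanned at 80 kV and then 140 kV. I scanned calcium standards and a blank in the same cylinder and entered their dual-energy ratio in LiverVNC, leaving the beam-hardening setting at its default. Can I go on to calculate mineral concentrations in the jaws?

Yes, go ahead. Your cylinder is head-sized, which is the size LiverVNC assumes for the ratio you enter. Its iodine correction therefore has little adjusting to do, and it makes little difference to calcium in sequential scans like yours.

Trouble comes at abdominal dimensions, where the software moves the ratio as far as iodine would require. Sequential scans then retain calcium after subtraction and report about four fifths of the true concentration, and split-filter values can run to the top or bottom of the scale. Work at that size needs a measured trend, because enlargement can push the ratio up in the first mode and down in the second. Your skulls call for no such extra work.

Keep your ratio and settings. Fit the standards' enhancement against their known concentrations, and make the routine check that their virtual non-contrast values sit near the blank's. Place regions at consistent sites in each jaw, avoiding teeth, trapped air and bone edges. Convert the mean enhancement with your fitted line, and flag any values beyond the range of the standards.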